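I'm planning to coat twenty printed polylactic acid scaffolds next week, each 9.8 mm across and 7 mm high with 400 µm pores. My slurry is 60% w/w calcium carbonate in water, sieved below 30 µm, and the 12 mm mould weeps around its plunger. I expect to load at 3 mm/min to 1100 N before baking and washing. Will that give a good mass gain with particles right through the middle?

Change the speed to 150 mm/min. At 3 mm/min the display will reach 1100 N, but the coating will be sparse. Uptake grows with speed up to about 100 mm/min, so anywhere from 100 to 200 mm/min will serve.

Confirm on a spare that 1100 N, nominally just under 10 MPa in your bore, is below yield. Check for overshoot on a spare too, and try a lower stop trigger if the frame runs past the target.

Weigh each scaffold dry, add 1 mL of slurry, and drive to the target in one stroke. You needn't squeeze out all the water. Unmould it with its supporting powder and bake for 45 minutes just above the melting peak, using 155 °C if that suits your grade. Avoid stretching this to an hour, which narrows the pores too far. Cool, sonicate in water for 30 minutes, dry and reweigh.

Expect the gain to be about 6–8% of the final weight, with particles visible inside a sectioned scaffold. Run all twenty at 150 mm/min.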